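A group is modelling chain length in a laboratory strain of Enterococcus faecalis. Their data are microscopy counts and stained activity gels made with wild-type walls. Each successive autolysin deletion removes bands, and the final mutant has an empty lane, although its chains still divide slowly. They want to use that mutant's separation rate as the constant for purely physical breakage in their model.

Retest the mutant's supernatant and extract on autoclaved, poorly cross-linked cells of the same background before fixing that constant. The reason follows from how a band forms.

Stain marks retained wall, so clearing requires fragments to escape. As a rough model, let an enzyme make r × t cuts in time t, and let release require N cuts. A band needs r × t ≥ N. An empty lane therefore implies only r < N/t, which leaves room for enzymatic separation.

To lower that threshold, extend renaturation to 72 hours and, above all, reduce N. Fewer cross-links should mean fewer cuts per released fragment, so cast exponential-phase ΔponA ΔpbpF ΔpbpZ cells, which lack class A penicillin-binding proteins, at about 0.2% weight/volume.

However, r also depends on the substrate. Switching strains can reduce it, so retain the background. Stripping wall polymers can raise it or drive it to zero, so run unstripped and acid-stripped cells separately.

This explanation is likely but unproven, and rests on one enzyme. Check it against identically prepared parental cells. Because failed refolding also gives blanks, treat the measured separation rate as an upper bound on physical breakage in that mutant.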